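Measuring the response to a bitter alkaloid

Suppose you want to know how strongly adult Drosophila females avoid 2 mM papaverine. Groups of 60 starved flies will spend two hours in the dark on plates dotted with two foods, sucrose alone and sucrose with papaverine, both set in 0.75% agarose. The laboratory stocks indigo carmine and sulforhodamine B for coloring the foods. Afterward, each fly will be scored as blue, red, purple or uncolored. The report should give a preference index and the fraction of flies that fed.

The detail that matters is that papaverine could end up in the same food as indigo carmine. Papaverine makes this blue dye less visible over time. If they are mixed, a fly that ate only papaverine food can look unfed, and one that ate both foods can look purely red. Avoidance is exaggerated and participation is understated. The customary dye swap puts this error into half the plates, so averaging only halves it.

Proceed as follows.

1. Add sulforhodamine B at 0.5 mg/mL to the papaverine food and indigo carmine at 0.25 mg/mL to the plain sucrose. Keep this assignment on every test plate, alternating only the positions of the foods.
2. Run separate plates offering red sucrose against blue sucrose. A fixed assignment does not cancel dye preference, so report this control beside the test result.
3. Prepare each dye in food with and without 2 mM papaverine, and leave these samples free of flies. Compare their colors when fresh and after the full storage and feeding time.
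4. Feed each dyed food alone and dissect the guts to check detection. Read these alongside the fly-free samples, since a faint gut can also mean a small meal.
5. Count the flies on each test plate and calculate the preference index as (red − blue)/(red + blue + purple). Negative values mean avoidance.
6. Calculate participation as colored flies divided by all flies. Report it separately, and require at least 50% per plate.

If any plates have already been run with papaverine in blue, leave them out of both estimates. Reassigning their uncolored flies would still leave mixed feeders hidden among the red ones.

The evidence for the fading is qualitative. Its speed, size, dose dependence and mechanism are not established, so there is no correction factor, and steps 3 and 4 serve as precautions under your own conditions.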